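Have you noticed, dear student, how often a negative result belongs to the recipe? Glutathione helps some fungal enzymes cleave a test substrate but silences others, probably by getting in the substrate's way. Put it in every reaction, and those others appear useless, although they work without it.

Likewise, bacteria capable of eating a steroid may starve unless it comes with the right carrier. Some pairings need a detergent, some a ring-shaped sugar, and some neither, and nobody knows why. In both fields, one recipe conceals whatever needs another. That brings me to your plan.

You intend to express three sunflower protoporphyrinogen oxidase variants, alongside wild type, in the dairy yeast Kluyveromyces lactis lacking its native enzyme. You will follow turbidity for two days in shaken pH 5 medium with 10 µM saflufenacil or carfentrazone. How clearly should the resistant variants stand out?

Your herbicides, like those enzymes and steroids, may want different conditions. I suspect that all your strains will grow, leaving resistance invisible. On baker's yeast plates, inhibition can take hundreds of times the enzyme IC50. Saflufenacil works at 500 µM and pH 3, probably because acidity helps it enter, while carfentrazone works at 100 µM and pH 6 and weakens in acid.

Those figures may not transfer to your cultures. Try twofold steps around them on wild type at both pH values, with matched solvent controls, and keep for each herbicide a condition that almost halts growth. Even a potent inhibitor may have none, as with fomesafen in baker's yeast, and then you should assay the enzyme directly.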